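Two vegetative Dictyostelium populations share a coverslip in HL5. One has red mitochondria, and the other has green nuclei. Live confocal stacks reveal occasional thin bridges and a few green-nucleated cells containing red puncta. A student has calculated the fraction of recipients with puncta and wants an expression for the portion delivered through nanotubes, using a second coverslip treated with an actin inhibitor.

Recipients acquire signal through tubes, T, and through other routes, B. Treating these as approximately additive gives V = T + B under vehicle and D = T′ + B′ under drug. Therefore:

V − D = T − T′ + (B − B′).

To recover T, we first need T′ near zero. Losing F-actin does not ensure this. In Dictyostelium, 10 µM latrunculin B produces around 25 times as many tubes, which can hold mitochondria and may rely on microtubules. T′ could then exceed T, making the difference negative.

Measure D with 50 µM cytochalasin D instead, keeping it present for 20–60 minutes at 22 °C. Support for this choice is limited, and natural tubes are rare, so test it on induced ones. Count tubes live in DMSO-matched vehicle, each drug alone and their combination. Latrunculin should yield many, and either cytochalasin condition essentially none.

We also need B′ = B, which impaired engulfment or motility may violate. Thus V − D measures cytochalasin-sensitive transfer, and identifying the route requires watching cargo cross.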